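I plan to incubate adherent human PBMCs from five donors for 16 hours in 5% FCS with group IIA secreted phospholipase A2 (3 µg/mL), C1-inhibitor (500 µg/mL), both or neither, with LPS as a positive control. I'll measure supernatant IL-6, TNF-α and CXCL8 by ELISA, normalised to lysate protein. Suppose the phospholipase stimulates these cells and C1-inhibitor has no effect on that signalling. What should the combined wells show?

The phospholipase, at about 14 kDa, is present at roughly 0.2 µM, while C1-inhibitor is at roughly 5 to 7 µM, about twice its plasma concentration. That is around a thirtyfold molar excess, but the phospholipase is not a protease and will not be trapped by the serpin mechanism. Any other binding strong enough to reduce stimulation would be an effect on signalling, which the supposition excludes.

Cell death over 16 hours could alter both cytokine release and the protein denominator. To create a convincing difference, the combination would have to kill a substantial fraction of cells beyond any loss with the enzyme alone. Group IIA phospholipase acts poorly on the phosphatidylcholine-rich outer membrane of healthy cells, and 3 µg/mL is within the range reached in severe inflammation. C1-inhibitor is a normal plasma protein at a near-physiological level, and serum provides albumin to bind released lipids. Appreciable killing by either protein or the pair is therefore unlikely.

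Carryover of C1-inhibitor could also inflate lysate protein and lower the normalised values. However, 5% FCS already supplies roughly 2 mg/mL of protein, so the addition raises the medium's content by only about a quarter. Even 10 µL of residual medium would bring just 5 µg of C1-inhibitor, and an ordinary PBS rinse before lysis would cut that to a fraction of a microgram, against roughly tens of micrograms of cellular protein. This is too small to matter in washed wells.

The combined wells should therefore show IL-6, TNF-α and CXCL8 at about the same levels as the phospholipase-only wells, and above untreated wells, within each donor. C1-inhibitor alone should sit near baseline, and LPS should give a clear response. A consistent fall in the combined wells would argue against the supposition and suggest that C1-inhibitor interferes with the stimulus or its signalling.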